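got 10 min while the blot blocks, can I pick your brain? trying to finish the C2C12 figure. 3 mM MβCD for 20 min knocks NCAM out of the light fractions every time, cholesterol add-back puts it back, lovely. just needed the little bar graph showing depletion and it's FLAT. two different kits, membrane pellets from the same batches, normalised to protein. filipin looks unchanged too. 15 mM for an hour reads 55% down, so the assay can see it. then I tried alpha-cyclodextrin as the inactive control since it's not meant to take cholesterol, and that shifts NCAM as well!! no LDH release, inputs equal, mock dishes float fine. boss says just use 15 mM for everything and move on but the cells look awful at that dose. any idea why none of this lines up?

Your low dose may be shifting NCAM by extracting phosphatidylcholine or sphingomyelin. Alpha-cyclodextrin takes those too, so it isn't inactive, and cholesterol add-back could restore flotation whichever lipid was lost. Less likely, pellets and filipin are missing a small surface cholesterol loss. What mild MβCD removes varies between systems, so check in your C2C12s.

Treat with mock, 3 mM MβCD, alpha and cholesterol-loaded MβCD in serum-free buffer. Spin out debris and assay the buffer for cholesterol and choline phospholipids, since small losses show better there. If the NCAM shift tracks phospholipid release, that supports extraction. If it tracks cholesterol, confirm with a surface D4 probe. Also run TLC on leftover pellets, quantifying each lipid per mg protein. If add-back rescues while phospholipids stay low, cholesterol may be compensating.

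I'd skip 15 mM, since sick cells confound the result. Keep the flat graph and alpha data, and call the association cyclodextrin-sensitive and restored by cholesterol loading. Claiming cholesterol dependence needs independent support, such as cholesterol oxidase.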